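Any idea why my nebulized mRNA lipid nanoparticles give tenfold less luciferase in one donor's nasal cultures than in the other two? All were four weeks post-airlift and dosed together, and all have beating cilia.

My best bet is mucus. Nasal donors differ widely in how much they make, and a thick layer traps lipid nanoparticles even while the cilia beat underneath.

Split that donor's inserts into unwashed and washed groups, with a good donor alongside. Give two 10 to 15 minute apical washes in warm PBS with calcium and magnesium, aspirate, and dose within an hour. If the mucus is stubborn, try 10 mM N-acetylcysteine at neutral pH, rinse well and check TEER. If washing closes most of the gap, adopt it for all donors, keeping an unwashed arm if you want realistic delivery.

Next most likely is a difference in the cells, either uptake, which can depend on the ciliated to secretory ratio, or endosomal escape and translation. Include a fluorescent lipid and take confocal stacks at four hours. Particles above the cilia suggest mucus, a clear surface with dim cells suggests poor uptake, and bright cells with little luciferase point downstream. In that last case, read expression at 6 and 24 hours and check interferon response genes, since innate sensing can suppress translation.

Randomize insert positions and normalize to total protein on the repeat. If the gap survives washing and a fresh differentiation, treat it as real donor variation, compare formulations within each donor, and try another ionizable lipid if you need to reach that one.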